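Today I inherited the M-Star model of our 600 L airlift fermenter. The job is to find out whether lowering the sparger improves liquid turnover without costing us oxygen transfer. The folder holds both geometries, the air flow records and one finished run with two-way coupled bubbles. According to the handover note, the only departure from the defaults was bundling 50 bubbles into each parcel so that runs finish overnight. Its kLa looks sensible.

Only the bubbles move this liquid, so I need to know how hard a bundle pushes. M-Star has defaulted to square-root scaling, giving seven bubbles' worth of force for 50. That would roughly halve turnover, while longer gas retention would leave kLa looking fine.

I'll inspect the third-law coupling exponent and change it from 0.5 to 1 before comparing spargers. That should recover unbundled velocities in a pilot vessel, though it can destabilize plant-sized models. One run with single bubbles will let me verify averaged velocity, holdup and kLa, each on its own.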